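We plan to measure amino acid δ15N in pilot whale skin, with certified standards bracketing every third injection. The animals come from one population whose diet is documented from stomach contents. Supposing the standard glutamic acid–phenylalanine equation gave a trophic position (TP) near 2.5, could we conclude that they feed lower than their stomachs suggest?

Instrument drift is the usual worry, but your bracketing standards would reveal it. My concern is that you would be reading one animal on a scale built for others. If the scale's divisions are too wide, everything reads low.

That happens in Norwegian killer whale skin, where this equation falls about two levels short, partly because phenylalanine itself appears to become enriched. I would suspect the same in pilot whales, so 2.5 would not establish any overlooked prey.

Try TP = 1 + (Pro − Phe − 3.1)/4.5, using proline, which gives plausible values in those killer whales. It has mixed results across labs and can misrank species, so first test it on pilot whale skin against one plus the diet-weighted mean prey TP. Drop it if it misses badly. If it passes, compare animals only within your population and tissue. For modest dietary differences, cluster profiles of several amino acids, since threonine alone is no dependable substitute.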